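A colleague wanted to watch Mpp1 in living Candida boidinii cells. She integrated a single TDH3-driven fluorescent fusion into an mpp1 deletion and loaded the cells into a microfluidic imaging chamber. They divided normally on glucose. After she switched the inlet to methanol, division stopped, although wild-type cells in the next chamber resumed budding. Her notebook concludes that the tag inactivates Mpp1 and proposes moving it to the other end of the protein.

The tag cannot be blamed yet, because even untagged Mpp1 is expected to give no methanol growth from one TDH3-driven copy. The native promoter surges after the switch, while TDH3-driven supply can dwindle, leaving alcohol oxidase and dihydroxyacetone synthase underexpressed.

She should first put the same fusion under the MPP1 promoter and compare it with an untagged native-promoter complement. If both grow alike, the tag is compatible with growth, and that fusion is the one to image.

If she needs TDH3 to see the protein on glucose, she should verify strains with one, two and three copies. In parallel flasks, she should measure MPP1 and its targets before the switch and hourly for four hours, normalizing to ACT1 and judging against the induced native complement. She should then track growth and formaldehyde for several days. Flasks matter here because perfusion washes formaldehyde away.

The lowest dosage matching the control on both counts is acceptable, but none may qualify. Even three copies can leave growth slow and formaldehyde lingering, and recovered growth would not establish a normal response to methanol concentration.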